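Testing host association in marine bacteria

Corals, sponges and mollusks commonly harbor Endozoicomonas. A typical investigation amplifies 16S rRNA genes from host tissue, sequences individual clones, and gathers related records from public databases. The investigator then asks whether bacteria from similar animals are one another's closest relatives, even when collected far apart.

One Endozoicomonas genome can contain several divergent versions of the 16S gene. A tree of all available sequences may consequently group gene versions instead of organisms. Identify diagnostic positions by comparing copies within sequenced strains, assign both new and database sequences to types, and treat each type separately. Allow for about a third falling outside the predominant one.

Sorting does not guarantee resolution, as inference methods may still differ on around two-thirds of splits. Rest claims of host specificity on the strict consensus of Bayesian, parsimony and maximum-likelihood trees.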